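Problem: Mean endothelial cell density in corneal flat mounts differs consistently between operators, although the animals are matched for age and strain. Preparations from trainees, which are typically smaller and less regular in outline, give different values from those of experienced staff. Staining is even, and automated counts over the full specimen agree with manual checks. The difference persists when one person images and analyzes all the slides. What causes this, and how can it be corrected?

The likeliest cause is that the preparations sample different regions of the cornea. Endothelial density varies from center to periphery, so when trainees trim away or tear off more of the edge, the whole-specimen mean shifts even though every cell is counted correctly. Having one person image the slides cannot restore the missing tissue.

To confirm this, recount the existing images using only a central zone of fixed size. If the operator difference disappears, sampling explains it. Cropping the experienced staff's images to the trainees' outlines should also reproduce the trainee values.

To correct it:

- Place equal-sized fields at fixed distances from the anatomical center in all four quadrants, and report central and peripheral densities separately. Locate the center from the limbus or the relief cuts, because the middle of an irregular piece can mislead.
- Exclude folds, cut edges and denuded patches from both the count and the measured area.
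- Standardize dissection by retaining a thin scleral rim, handling only that rim, and making four similar radial cuts.

If the difference persists in matched regions, look for handling effects. Bare patches suggest scraping, while elongated cells suggest stretching. Having each operator prepare one eye from the same animals will test this. Existing specimens remain usable for whichever zones they all share, and balancing operators across experimental groups will protect future comparisons.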